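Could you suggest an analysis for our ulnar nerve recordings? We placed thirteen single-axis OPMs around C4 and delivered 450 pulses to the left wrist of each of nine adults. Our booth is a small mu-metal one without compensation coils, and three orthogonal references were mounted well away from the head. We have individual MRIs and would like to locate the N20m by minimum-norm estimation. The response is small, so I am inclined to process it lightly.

Light processing may leave enough interference to displace your maximum. Start with first-order homogeneous field correction, and do not be put off if sensor amplitudes halve, because noise may shrink more.

Notch the mains, filter at 3–150 Hz, discard bad channels and regress out the references. Put the n remaining unit orientations in the rows of N, and apply M = I − N pinv(N) to both the recordings and the lead field. Epoch, estimate covariances and invert at rank n − 3, which is ten if every channel survives.

Then process identical channels and trials without the correction. At sensor and source levels, calculate SNR = |peak mean − baseline mean| / baseline standard deviation, with a 3 ms peak window and a baseline from −200 to −100 ms. Retain the correction if SNR rises across your adults and the maximum sits near the central sulcus, in cortex your array senses well. Ideally, report SNR from trials that played no part in the choice.

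Do make this comparison, since the benefit is not established for every system.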